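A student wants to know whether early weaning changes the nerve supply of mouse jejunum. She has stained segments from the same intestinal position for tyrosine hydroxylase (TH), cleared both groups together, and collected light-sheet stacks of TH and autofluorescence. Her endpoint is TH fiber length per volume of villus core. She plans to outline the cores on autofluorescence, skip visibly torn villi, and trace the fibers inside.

**Question 1. When does an autofluorescence outline give a misleading TH measurement in cleared gut?**

It can mislead when the measurement covers the outer wall. The outer muscle can peel off with the myenteric plexus, leaving tissue that looks whole by eye and nearly whole in micrographs but has lost much of its innervation. An outline drawn with TH hidden can also retain bright bundles arriving from the mesentery. Wall measurements therefore call for inspecting a 3D surface reconstruction, keeping only areas with complete myenteric and submucosal plexuses, and cutting away incoming bundles.

**Question 2. Does this student need to change her plan?**

No, because she is measuring inside villus cores. These belong to the mucosa and contain neither the myenteric plexus nor the incoming mesenteric bundles. Muscle lost while handling a fixed specimen takes no villus fibers with it, and a bundle on the outside of the gut cannot fall within a villus outline. Rejecting segments for outer wall damage would waste usable tissue. Her ordinary outlines suit her question.

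**Question 3. How should she carry out the measurement?**

She should code the files to hide the groups, then sample villi by a fixed rule, such as at regular intervals along each segment. She should skip any that are torn or cut off by the edge of the stack and outline the remaining cores on autofluorescence. Next, she should trace TH fibers with the same settings throughout, leaving out stained cell bodies, since the mucosa can contain dopaminergic cells. Checking the traces against slices will show whether faint fibers are being missed.

For each mouse, she then divides total traced length by total sampled core volume. Finally, she compares the weaning groups using one value per animal and reports the result as villus TH fiber length density.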